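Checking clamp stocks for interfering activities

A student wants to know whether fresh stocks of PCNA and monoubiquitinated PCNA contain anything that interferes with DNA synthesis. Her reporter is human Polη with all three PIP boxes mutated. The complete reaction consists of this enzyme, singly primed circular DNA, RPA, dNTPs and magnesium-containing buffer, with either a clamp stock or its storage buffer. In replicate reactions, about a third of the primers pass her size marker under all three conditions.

The result can be read at face value: neither stock detectably interferes with synthesis at the amount tested.

There is a setting in which equal lanes would need investigation. When RFC and ATP load PCNA onto RPA-coated primed DNA, Polη without PIP boxes extends less than it does alone, apparently because the ring obstructs the primer end. Monoubiquitinated PCNA also inhibits it, since the UBZ needs a PIP box to give stimulation.

This student's reaction contains no RFC, and a circle offers no free end over which a ring could slide. The clamps remain in solution, so unchanged extension is the proper expectation.

She should proceed with the ordinary comparison. For each lane, she divides the signal beyond the marker by the total primer signal, then divides that fraction by the storage-buffer value. Ratios of one, within replicate scatter, pass. With about a third of the primers scored, there is room to detect either a rise or a fall. She should also inspect the gel for primer degradation. Whether the stocks work as clamps requires a separate assay with loading.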